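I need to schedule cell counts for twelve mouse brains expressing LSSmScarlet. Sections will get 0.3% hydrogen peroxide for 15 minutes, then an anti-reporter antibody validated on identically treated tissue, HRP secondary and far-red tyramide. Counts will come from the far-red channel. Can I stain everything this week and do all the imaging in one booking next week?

Imaging only at the end means that my label must outlast every treatment, and chemistry aimed at background can also erase signal. With LSSmScarlet, even this low peroxide dose can remove all native fluorescence, so cells counted by their own glow would be missed.

That failure requires the protein's fluorescence to be the readout. Mine is dye deposited where an antibody binds. I need only the epitope to survive, and validation after the same treatment establishes that it does.

One booking will do. I'll keep the 15-minute block, stain all twelve brains as planned, and count the far-red cells next week at uniform settings.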